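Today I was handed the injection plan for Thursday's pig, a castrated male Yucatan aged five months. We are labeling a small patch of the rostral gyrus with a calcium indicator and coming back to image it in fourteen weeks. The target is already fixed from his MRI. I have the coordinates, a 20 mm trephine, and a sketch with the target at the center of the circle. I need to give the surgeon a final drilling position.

I will move the hole laterally so that the target sits in its medial half, with room for the objective and away from the sagittal sinus and its veins. Centering assumes that bone and brain stay aligned, but his skull will remodel over fourteen weeks, probably covering lateral cortex and sparing medial cortex. The evidence is thin and gives me no safe margin, so I will photograph the vessels and measure target-to-rim distances both times. If the label seems absent, I will follow those vessels and open the lateral rim before doubting expression.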